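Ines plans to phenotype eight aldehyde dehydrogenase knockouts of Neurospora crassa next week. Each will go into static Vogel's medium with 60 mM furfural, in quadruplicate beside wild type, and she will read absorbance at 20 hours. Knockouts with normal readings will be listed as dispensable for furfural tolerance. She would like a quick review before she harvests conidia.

Most people would start with that endpoint reading, but it can pass a knockout that does about 40% worse than wild type on agar. Ines should test all eight in both formats at 0, 15, 30 and 60 mM, scoring germination, lag and growth separately. Colonies need several days, with each treated extension rate divided by that strain's untreated rate. If a knockout repeatedly differs from wild type anywhere, she should keep it and restore the gene to test responsibility. If every measure is normal, she can take it off her list.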